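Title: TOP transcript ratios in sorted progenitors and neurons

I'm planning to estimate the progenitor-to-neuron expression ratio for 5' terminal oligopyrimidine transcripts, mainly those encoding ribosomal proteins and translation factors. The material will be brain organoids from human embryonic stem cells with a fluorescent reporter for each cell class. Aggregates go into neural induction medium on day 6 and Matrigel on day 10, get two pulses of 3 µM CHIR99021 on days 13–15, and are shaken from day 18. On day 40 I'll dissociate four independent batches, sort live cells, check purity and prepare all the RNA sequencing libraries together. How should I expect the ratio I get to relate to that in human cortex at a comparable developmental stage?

Your sequencing will measure each TOP transcript's share of the library in each cell class, so the question is what could shift that share differently in progenitors and neurons.

Culture is the obvious candidate, since organoids experience limited oxygen, rich medium and, here, Wnt activation. To create the whole contrast, these would have to move ribosomal protein mRNAs selectively in one class by, roughly, tens of percent to twofold. However, oxygen and nutrients act on TOP messages through mTOR mainly by changing their translation, with smaller effects on abundance, and any shift shared by both classes cancels in the ratio. The CHIR pulses end 25 days before harvest, so they may influence regional identity but are unlikely still to be driving these genes. For the difference to be purely a culture product, fetal progenitors and neurons would need to have about equal levels. That is unlikely, because dividing progenitors must keep doubling their ribosomes, and reduced expression of this machinery is a normal part of neuronal differentiation.

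Dissociation and sorting could also blur the comparison. The acute response mostly involves immediate early and heat shock genes, whereas TOP transcripts are abundant and fairly stable over a sort. Reporter protein lingering in newborn neurons could pull the ratio towards one, but modestly at good purity. For example, 10% neuronal RNA in the progenitor fraction turns a true ratio of 2 into 1.9.

I would expect your ratio to be a reasonable approximation of that in stage-matched cortex, with the same direction and a broadly similar size. Most of these transcripts should be higher in progenitors, as a rough estimate by 1.3- to 2-fold, with better agreement for the set than for individual genes. Go ahead as planned, compare against equivalent fetal populations of radial glia and young excitatory neurons, and describe the result as relative transcript abundance.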